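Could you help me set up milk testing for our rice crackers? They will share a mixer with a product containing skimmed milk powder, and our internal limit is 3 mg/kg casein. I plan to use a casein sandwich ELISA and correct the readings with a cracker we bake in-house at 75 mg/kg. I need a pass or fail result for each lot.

An ELISA's recovery from baked food can depend on how much allergen is present. For egg in wheat cookies with the Morinaga kit, it falls enough that a concentrated reference makes trace results about half the truth. That is not established for casein in rice crackers, so check your factor at the limit.

Add diluted milk powder premix to one batch of dough and bake it normally. Choose the dose so that casein added divided by finished cracker mass is 3 mg/kg. Assay three separate extractions beside your 75 mg/kg reference and a blank, and calculate each recovery as reading divided by true content. Meanwhile, hold lots that would fail at a plausible low recovery.

If the recoveries agree, with enough precision to reveal a gap that would change a release decision, keep your single factor. If the low one is clearly lower, repeat with a fresh premix, since underdosing would look the same. If that confirms it, calibrate near 3 mg/kg and release only lots reading below the limit reference by more than the measurement uncertainty.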